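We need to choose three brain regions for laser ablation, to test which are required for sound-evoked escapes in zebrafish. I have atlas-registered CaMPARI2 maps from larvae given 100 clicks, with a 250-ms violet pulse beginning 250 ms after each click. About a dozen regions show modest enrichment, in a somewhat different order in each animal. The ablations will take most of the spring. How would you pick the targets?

Your pulse begins only 250 ms after the click, which is probably too early to support a dependable shortlist. CaMPARI2 labels brief bursts more strongly and consistently with onsets around 500-750 ms. Taking today's top three could mean spending months on regions that noise pushed upward.

Remap before you ablate. Because labs disagree about the benefit of waiting, first compare onsets of 250, 500, 750 and 1,000 ms in groups of about ten. Judge them on known auditory and reticulospinal regions, selected independently of your present ranking.

At the best onset, probably near 750 ms, pair 100 clicks with 250-ms pulses at 45-s intervals. Include controls whose pulses finish at click onset, and verify that they escape as often. Score each region in each animal as log2(R / median control R), where R is red divided by green.

Then choose three regions that score highly across animals. Before dismissing an unlabeled candidate, look for green expression there, since even a pan-neuronal line may omit Mauthner cells.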